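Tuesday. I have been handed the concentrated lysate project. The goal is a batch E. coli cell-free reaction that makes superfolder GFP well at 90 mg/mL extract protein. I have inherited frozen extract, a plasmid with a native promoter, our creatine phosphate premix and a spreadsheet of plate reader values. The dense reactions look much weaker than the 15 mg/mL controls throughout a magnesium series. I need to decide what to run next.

Numbers like these arise when someone increases the extract while the premix holds everything else fixed. That freezes the nucleoside triphosphates at a level chosen for dilute reactions, whereas their optimum rises with extract. Another magnesium series won't fix that, so my main job is an NTP titration.

I'll first measure the extract's protein, excluding RNA, so my final concentrations are real. Then I'll make NTP-free premix and a separate stock, with 1× meaning 1 mM each ATP and GTP and 0.67 mM each CTP and UTP.

With 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, my first guess is 2× and about 14 mM added magnesium. I'll run 1×, 2× and 3× at both 90 and 15 mg/mL, continuing toward 6× if yield keeps growing. I can't economize by optimizing only in dilute extract, because high NTPs inhibit it and I would reject the very condition I need.

Magnesium comes next, around the best NTP level. I must count what the extract carries in, and remember that every 1× adds about 3.3 mM of nucleotide that binds it.

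Dense extract autofluoresces, so I'll run unboiled samples on SDS-PAGE and quantify the fluorescent band against purified sfGFP on that gel. On separate days, I want to see extra NTPs help the dense reaction and its optimum sit above the control's. Success means getting near the control's yield, and I shouldn't promise more.

Switching energy source would mean repeating the grid. If we need speed, I can dialyze through a 10 kDa membrane against about 30 volumes of stirred feed, titrating again because dialysis lowers the requirement.

I won't claim a mechanism. ATP or ADP alone also helps, which argues against a shortage of transcription substrates. The evidence rests on one extract method and one reporter, so I'd recheck for T7 and assume nothing about purified systems.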